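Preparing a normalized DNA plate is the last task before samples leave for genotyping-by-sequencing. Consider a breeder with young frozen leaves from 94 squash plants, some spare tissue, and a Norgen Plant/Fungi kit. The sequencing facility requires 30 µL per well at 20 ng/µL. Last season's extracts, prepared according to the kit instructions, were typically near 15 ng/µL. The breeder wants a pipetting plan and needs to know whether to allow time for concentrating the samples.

Settle the lysis temperature before planning any volumes. Last season's concentrations reflect lysis at 65°C, and with this CTAB-based kit, young squash leaves can yield roughly three times as much at room temperature. Heat may release polysaccharides that hamper column binding, although this is unproven. Omitting it could make concentration unnecessary.

1. Confirm the gain locally, since the evidence is limited. Halve about ten spare powders by mass and extract them at 25°C and 65°C. From fluorometric yields, calculate the fold change as exp(mean(ln(unheated yield / heated yield))). Continue without heat if it is clearly above one.
2. Grind up to 100 mg of each frozen leaf to a fine powder.
3. Add 500 µL Lysis Buffer L and 1 µL RNase A, and vortex for 20 seconds.
4. Hold at about 25°C for ten minutes, inverting two or three times. Cold surroundings can precipitate CTAB.
5. Mix with 100 µL Binding Buffer I and place on ice for five minutes.
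6. Centrifuge through the filter column at 20,000 × g for two minutes. Bind, wash, and elute as directed, using last season's elution volume.
7. Read every eluate by fluorometry. Check for A260/A230 near 2.0–2.2 and a high-molecular-weight band on a gel.
8. Calculate each transfer as V = 600 / C, where V is in µL and C is in ng/µL, and add diluent to 30 µL. Only eluates below 20 ng/µL need concentrating or repeating.

For planning, assume about 45 ng/µL, which calls for roughly 13 µL of eluate and 17 µL of diluent. Actual transfers must come from individual readings.

Unheated squash DNA is suitable for genotyping-by-sequencing, but this needs confirming in other species. In tomato or melon, budget for only about 1.5 times the heated yield. For grasses or SDS-based kits, begin with the usual 65°C.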